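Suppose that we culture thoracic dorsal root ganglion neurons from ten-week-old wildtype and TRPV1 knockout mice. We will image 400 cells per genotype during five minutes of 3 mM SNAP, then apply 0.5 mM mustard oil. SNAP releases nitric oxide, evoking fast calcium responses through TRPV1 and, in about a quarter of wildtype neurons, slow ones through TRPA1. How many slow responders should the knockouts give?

Any prediction by subtraction assumes that the remaining machinery is unchanged. Yet one protein often keeps another in working order. Legionella lacking the export adaptor IcmS, for instance, also degrade a core secretion component on entering stationary phase, so even cargo that needs no adaptor seems to need it.

If TRPV1 similarly supports TRPA1, the obvious answer of 100 will be too high, and the shortfall will wrongly suggest that TRPV1 carries the slow response.

The size of the loss cannot be deduced, but with SNAP it can be almost complete. Be prepared for about four cells, which is background, even though mustard oil works and acute TRPV1 blockade spares most slow responses. The mechanism is untested, the evidence narrow, and other laboratories' results mixed: many knockout neurons respond to lidocaine or hemin.

Therefore run a pilot, measuring amplitude and percentage responding. Include wildtype cells with TRPV1 blocked by 1 µM BCTC, begun three minutes early. If slow responses persist there but vanish in knockouts, sensitize the knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Look for partial recovery, with identically treated double knockouts staying at background.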